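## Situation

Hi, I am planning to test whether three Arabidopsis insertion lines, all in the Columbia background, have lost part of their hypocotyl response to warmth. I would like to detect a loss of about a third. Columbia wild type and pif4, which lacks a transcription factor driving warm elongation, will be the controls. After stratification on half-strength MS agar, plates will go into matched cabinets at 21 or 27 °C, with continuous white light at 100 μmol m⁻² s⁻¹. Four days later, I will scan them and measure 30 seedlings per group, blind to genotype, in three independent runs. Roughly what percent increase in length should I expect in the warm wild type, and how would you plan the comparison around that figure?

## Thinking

My first instinct is to say that the hypocotyls will double or triple, but let's check where that expectation comes from. Large responses are typical of seedlings given daily darkness or dimmer light, often established in the cool and then moved to 28 or 29 °C. Yours get 27 °C, fairly bright light without a night, and only four days including germination.

Could the temperature or duration be the trouble? Probably neither alone, since 27 °C activates PIF4 and four days allows plenty of elongation under suitable light. Losing the night isn't fatal either, because warmth can reduce phytochrome B activity in the light. The spectrum worries me more. From what is known of Arabidopsis, blue light acting through cryptochrome 1 strongly restrains PIF4 and warm elongation, and your white light keeps that brake on constantly. I would therefore guess at an increase of about 40 percent, plausibly 20 to 70 depending on your lamps.

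What would that do to the comparison? Suppose cool seedlings measure 1.5 mm. They would gain 0.6 mm, and losing a third means just 0.2 mm. With an assumed standard deviation of 0.35 mm and 90 seedlings per group, the difference between two genotypes' responses has a standard error near 0.07 mm. That is marginal once you allow for variation between runs and three comparisons. Worse, pif4 could still look clearly defective, reassuring you while a partial loss slips through.

Continuous red light would lift the blue brake while keeping the phytochrome B and PIF4 pathway engaged. There I would expect roughly a doubling from a longer baseline, making your target difference about a millimetre. I am fairly sure of that direction, though less sure of the figures, and a defect specific to blue signalling could go unseen.

So expect only around 40 percent as written, and run the comparison in continuous red at about 50 μmol m⁻² s⁻¹ instead, testing the genotype by temperature interaction with runs as blocks. Confirm the wider response first in one pilot with Columbia and pif4.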